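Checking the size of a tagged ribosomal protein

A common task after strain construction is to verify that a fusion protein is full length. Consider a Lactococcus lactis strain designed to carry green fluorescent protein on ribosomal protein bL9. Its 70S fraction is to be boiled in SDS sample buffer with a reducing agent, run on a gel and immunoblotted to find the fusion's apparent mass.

The checks a fraction needs depend on its use. In bacteria with long-form hibernation promoting factor, 70S material intended as a monomer control for cryo-EM should be inspected first, since in L. lactis it can display many 100S dimers. Boiling in SDS, however, reduces every ribosome to its separate components, and the fusion migrates identically whichever kind of particle it came from. Load the boiled fraction beside size markers and an untagged control, and compare the band with the combined mass of bL9, linker and tag.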